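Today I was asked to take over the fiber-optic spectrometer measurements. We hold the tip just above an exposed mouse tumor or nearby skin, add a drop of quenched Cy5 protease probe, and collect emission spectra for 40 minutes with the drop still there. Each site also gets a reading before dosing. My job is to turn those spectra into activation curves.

The fiber will also collect light from intact probe, and that contribution changes as the drop drains, so subtracting a baseline won't remove it. I need two references: skin immediately after dosing for intact probe, and tumor at maximum for activated probe, each with its predose spectrum subtracted. I'll fit readings as a·Activated + u·Intact + b·Tissue, adding stage if visible, keep the weights nonnegative, and plot a above its predose value. I can't assume our probe shifts, so I'll compare normalized references against replicate scatter. If they're indistinguishable, I'll settle for one spectrum, baseline subtraction and an inhibitor control.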